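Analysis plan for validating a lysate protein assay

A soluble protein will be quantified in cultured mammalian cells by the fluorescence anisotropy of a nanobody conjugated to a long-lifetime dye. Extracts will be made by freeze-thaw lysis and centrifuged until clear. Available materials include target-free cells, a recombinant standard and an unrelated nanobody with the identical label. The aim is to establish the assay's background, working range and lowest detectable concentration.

All performance figures will come from nuclease-treated extracts. Centrifugation leaves dissolved DNA and RNA, which can hinder probe rotation, so untreated blanks could understate the assay's capability. Subtraction alone would leave the range compressed.

Cells (50 million per mL) will undergo three freeze-thaw cycles in PBS, 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. A Benzonase-type digestion (37 °C, 90 minutes) will precede clarification (20,000 × g, 20 minutes, 4 °C) and a 10-minute probe incubation.

The unrelated nanobody will be read in buffer and in digested and mock-digested extracts. Digestion will be intensified until background stabilizes, with target integrity and solubility verified by immunoblot. Because a viscosity mechanism is unproven, the decrease will be termed nuclease-sensitive background. Only then will optical interference and nonspecific binding be examined, in that order.

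Standards will be prepared below saturation in digested target-free extract at constant total lysate, with unrelated-nanobody readings subtracted. The detection limit will be 3.3 times the standard deviation of digested blanks, divided by the calibration slope.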